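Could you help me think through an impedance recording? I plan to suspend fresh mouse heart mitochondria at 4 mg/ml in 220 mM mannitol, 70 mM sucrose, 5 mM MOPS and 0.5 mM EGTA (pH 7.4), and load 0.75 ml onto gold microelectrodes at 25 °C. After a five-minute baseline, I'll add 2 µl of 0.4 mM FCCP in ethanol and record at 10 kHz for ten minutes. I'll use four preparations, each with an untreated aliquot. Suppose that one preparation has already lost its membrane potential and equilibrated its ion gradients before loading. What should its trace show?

FCCP carries protons across the inner membrane, so any mitochondrial response depends on there being a gradient to discharge. This preparation has no membrane potential and its ions have already equilibrated, so making it more permeable to protons should cause almost no net ion movement.

Could the addition change the solution's impedance by itself? The final FCCP concentration is about 1 µM, against a few millimolar of ions from the pH-adjusted MOPS and EGTA. Even fully ionised, it adds less than roughly 0.1% to the ions present, and the buffer absorbs the protons it releases. The ethanol comes to about 0.27% by volume, which could shift the impedance by roughly 1% or less, as a single step on mixing. Neither would produce the developing change you would expect as coupled mitochondria redistribute their ions.

The trace should therefore stay essentially flat for the ten minutes, apart from a brief disturbance or tiny offset at the addition, and follow the same slow drift as its untreated aliquot.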